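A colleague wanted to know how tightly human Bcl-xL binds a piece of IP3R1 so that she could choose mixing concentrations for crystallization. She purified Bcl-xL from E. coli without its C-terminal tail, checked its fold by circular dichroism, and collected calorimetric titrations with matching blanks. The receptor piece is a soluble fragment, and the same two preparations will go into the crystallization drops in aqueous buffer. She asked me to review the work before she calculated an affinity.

Most people would subtract the heats of dilution and fit a binding curve, and that is right here. Removing Bcl-xL's anchor causes trouble when the question concerns activity at a membrane, where a well-folded truncation can fail to inhibit a channel that full-length protein inhibits. Her partner protein is soluble, however, and she is measuring exactly the pair she intends to crystallize. She should fit the affinity and stoichiometry, inspect the residuals, and mix the proteins at the fitted ratio, well above the dissociation constant. She needs no new construct.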